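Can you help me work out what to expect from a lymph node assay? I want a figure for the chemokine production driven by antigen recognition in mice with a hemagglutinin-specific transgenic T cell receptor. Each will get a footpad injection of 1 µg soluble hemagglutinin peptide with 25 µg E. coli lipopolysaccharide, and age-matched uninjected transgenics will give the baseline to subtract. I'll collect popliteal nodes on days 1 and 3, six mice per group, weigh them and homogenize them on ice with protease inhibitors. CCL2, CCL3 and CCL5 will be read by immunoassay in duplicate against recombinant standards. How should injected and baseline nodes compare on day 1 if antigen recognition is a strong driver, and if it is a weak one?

I'll imagine that the standards are perfect, the duplicates agree and the baseline is low, yet the final figure is wrong. Which step could those checks miss? I land on the subtraction. Injected mice differ from baseline mice by peptide, lipopolysaccharide and the injection itself, and all three effects would be credited to antigen recognition.

How large is the unwanted part likely to be? For the subtraction to work, it would have to be small beside the peptide response. But 25 µg of lipopolysaccharide is a strong dose for a mouse footpad. It drains straight to the popliteal node and activates macrophages, dendritic cells and stroma through TLR4, inducing CCL2, CCL3 and CCL5 within hours without any antigen recognition. I'd expect a substantial rise on day 1, quite possibly most of the signal. The many transgenic T cells could add a lot, but I couldn't tell their share from the total. Day 3 wouldn't rescue this, because inflammation and cell recruitment continue.

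I also wonder about node swelling. It could raise chemokine per node while diluting it per milligram, so I'd report both, but this is secondary to the missing comparison.

On day 1, then, I'd expect injected nodes to be well above baseline whether antigen recognition is a strong driver or a weak one, and this design can't distinguish the two. I'd add transgenics given the same lipopolysaccharide dose and volume, alone or with an irrelevant I-Ed-binding peptide if that is the restricting molecule, on both days. The figure I want is hemagglutinin peptide plus lipopolysaccharide minus that control, which measures the antigen contribution under adjuvant conditions. A strong driver should give a clear excess and a weak one little or none. I'd also pilot a lower dose, roughly 0.5 to 1 µg, in case 25 µg pushes production near its ceiling and hides a real contribution.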